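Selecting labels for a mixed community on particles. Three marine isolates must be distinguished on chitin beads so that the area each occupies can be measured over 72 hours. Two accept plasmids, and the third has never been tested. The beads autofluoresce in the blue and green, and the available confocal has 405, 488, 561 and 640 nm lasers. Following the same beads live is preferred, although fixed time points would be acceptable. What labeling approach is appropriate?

I would use constitutive fluorescent proteins in the two tractable strains and test conjugation in the third, with a broad-host-range plasmid or mini-Tn7. Three proteins give the cleanest live measurement.

- Image bare beads first, then try sfGFP at 488 nm, mScarlet-I at 561 nm and E2-Crimson at 640 nm. Put GFP in the strongest expresser, since it must exceed the bead background, and use 405 nm sparingly to outline the beads.
- Acquire sequentially, with single-strain controls for unmixing, because 561 nm also excites E2-Crimson.
- Check label retention over 72 hours without antibiotics, and compare colonization with the unlabeled parents. Chromosomal insertion is better if plasmids are lost.
- Image the same beads every 8 to 12 hours in glass-bottom wells, keeping them oxygenated so the proteins mature.

If the third strain resists labeling, give the other two the red and far-red proteins and counterstain parallel samples with SYTO 9 at each time point. Cells with only the stain represent the third strain, although any that have lost their label will inflate its area. Membrane dyes are unsuitable because growth dilutes them.

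If green background overwhelms the cells, use 16S FISH on fixed beads, with Cy3 for one strain, Cy5 for another and both for the third, provided their sequences differ enough for specific probes.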